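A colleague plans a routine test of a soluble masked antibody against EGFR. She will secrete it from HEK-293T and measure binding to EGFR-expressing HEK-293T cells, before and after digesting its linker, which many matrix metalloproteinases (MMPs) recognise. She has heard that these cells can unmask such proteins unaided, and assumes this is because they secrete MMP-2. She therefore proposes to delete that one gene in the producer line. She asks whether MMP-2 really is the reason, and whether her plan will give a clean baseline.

She is right to be concerned. A masked membrane glycoprotein with a broadly cleavable linker, made and read in HEK-293T, becomes almost as active as its unmasked form, and the cells' own MMPs are the cause. Nobody knows which one is responsible, however. The cells express relatively high levels of mRNA for MMP-2, -11, -15, -16 and -17, so MMP-2 is only one candidate.

Her plan also overlooks the binding assay, since ordinary HEK-293T activates material made elsewhere. Neither a smaller set of deletions nor a producer-only knockout has been shown to be enough.

Other labs have had mixed results, and her antibody is soluble, so she should check it before editing anything.

First, she should tag the mask and blot undigested antibody next to an MMP-digested portion, detecting both the tag and the antibody chain. A cut chain loses the tag and runs lower.

Second, she should measure binding with equal amounts of undigested antibody, unmasked antibody and a control whose linker is the same length but is cut by 3C protease. Mock supernatant supplies the blank, and leak equals (undigested − mock)/(unmasked − mock). Digested antibody must regain binding, or low signal could just mean a nonfunctional protein.

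Third, she should read the two tests together. Acceptable leak means she can keep her current cells. Leak in the 3C control calls for a better mask. Leak confined to the MMP version points to production if the antibody is already cut, and to the assay cells if it is intact.

In that last case, she should titrate marimastat, at both stages if in doubt, and remove it before intentional digestion. It reduces background dose-dependently but leaves some, perhaps because it misses certain MMPs or the dose is too low.

If the remaining binding is too high, she should delete all five genes, for example by electroporating Cas9 with three guides per gene, sorting single cells and sequencing each locus. She should then use that line both to make the antibody and to display EGFR.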